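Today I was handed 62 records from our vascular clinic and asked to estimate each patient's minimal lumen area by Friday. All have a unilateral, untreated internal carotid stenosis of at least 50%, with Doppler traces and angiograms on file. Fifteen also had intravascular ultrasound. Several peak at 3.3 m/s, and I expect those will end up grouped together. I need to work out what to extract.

I must measure total lesion length first, in diastole, where it appears longest. Beyond roughly 7 mm, extra length goes with higher velocity at equal area, so speed alone would make me overcall long plaques.

I'll use area (mm²) ≈ 0.31 × length (mm)/(peak-systolic velocity − 2.02), for velocities well above 2.02 m/s. My 3.3 m/s patients could have about 3 mm² at 12 mm or 6 mm² at 24 mm.

Not every lab sees this, so I'll check against my intravascular areas whether modelling velocity on length/area beats using velocity alone.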